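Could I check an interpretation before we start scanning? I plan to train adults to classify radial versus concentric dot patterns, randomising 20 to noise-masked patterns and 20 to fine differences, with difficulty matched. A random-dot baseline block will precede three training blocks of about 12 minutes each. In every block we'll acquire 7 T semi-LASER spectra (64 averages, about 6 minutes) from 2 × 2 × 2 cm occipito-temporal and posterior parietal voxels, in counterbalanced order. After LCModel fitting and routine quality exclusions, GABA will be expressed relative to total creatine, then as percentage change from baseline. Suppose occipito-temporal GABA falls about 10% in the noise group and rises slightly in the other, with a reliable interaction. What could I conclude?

My first question is whether creatine deserves to be the denominator. Creatine referencing grew up in resting brain and assumes a stable pool, which can fail in tumours or injury. Here I have healthy cortex working for under an hour. Activity converts phosphocreatine to creatine, but both contribute to the total, and synthesis and transport are far slower. To explain a 10% fall in the ratio, total creatine would have to rise about 11%, in only one randomised group. That is implausible, and water-referenced values would readily confirm its stability.

I also wonder about fitting, which is most dependable for large, distinct peaks, whereas GABA is small and overlapped. Activation narrows lines slightly and can shift estimates. But both groups view dots throughout, including at baseline, and difficulty is matched, so most of this effect, like scanner drift, should be shared. I would compare linewidths and exclusions between groups, without expecting them to explain the interaction.

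I would conclude that the two kinds of training affect occipito-temporal GABA differently, with a relative decrease when learning to extract patterns from noise. That fits reduced inhibition aiding signal detection, although spectroscopy measures the whole tissue pool and cannot establish synaptic inhibition or show that the change causes learning. The slight rise needs its own test before being called an increase, and regional specificity needs a direct comparison with the parietal voxel. With those limits, your interpretation of a task-dependent GABA change would be sound.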